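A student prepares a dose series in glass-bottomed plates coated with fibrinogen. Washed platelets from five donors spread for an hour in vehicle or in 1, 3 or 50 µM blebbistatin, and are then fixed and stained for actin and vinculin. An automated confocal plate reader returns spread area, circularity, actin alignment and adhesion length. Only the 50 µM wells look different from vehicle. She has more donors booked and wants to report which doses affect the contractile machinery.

**Question 1. Can she conclude that the two low doses do nothing?**

No. Platelets apparently need little myosin activity to build a normal-looking cytoskeleton. Around 1 µM blebbistatin can remove about half the traction force, whereas outline and alignment hold until doses over ten times higher. Adhesion length barely responds to low doses, however sharp the image. Her reader is sufficient for near-complete inhibition, but mild inhibition shows in how tightly molecules are packed inside bundles and adhesions.

**Question 2. What should she measure at those doses?**

She should repeat the spreading on coverslips and use super-resolution microscopy.

- For actin, she images phalloidin by STED with roughly 20 nm pixels, draws profiles perpendicular to bundles, and divides background-subtracted integrated intensity by full width at half maximum. This ratio should fall.
- For co-stained myosin IIA, she segments STED clusters at one threshold and takes each cell's median cluster intensity, which should also fall.
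- For vinculin, she images separate coverslips by STORM with Alexa Fluor 647 and runs DBSCAN inside adhesions, starting at a 17 nm radius and 15 points minimum. She records clusters per adhesion area, cluster area, localisations per cluster and density (localisations divided by cluster area). Clusters should become larger and sparser.

Length, alignment and spread area now serve as controls.

**Question 3. What makes the comparison trustworthy?**

Each donor's conditions must be stained and imaged together, with identical settings and blinking correction. She checks the DBSCAN parameters against localisation precision and background in controls, fixes them, and confirms that nearby values agree. She selects regions blind in 20 to 50 cells per condition, averages within cells and compares paired donor summaries. The evidence for these changes is limited, so a pilot should establish their size and donor variability. Localisations are not molecule counts, and packing indicates force only indirectly, so she confirms the weakening on micropost arrays.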